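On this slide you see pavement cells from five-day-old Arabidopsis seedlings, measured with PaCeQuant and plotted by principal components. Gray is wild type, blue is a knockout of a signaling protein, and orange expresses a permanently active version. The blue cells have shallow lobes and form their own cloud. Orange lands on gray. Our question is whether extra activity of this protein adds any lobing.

This plot cannot settle that. PaCeQuant may overlook big, heavily lobed cells, so orange could have lost its most informative members. Blue proves only that we can see simplification, and any test on these measurements shares the blind spot. Because the evidence is limited, check your own pictures. Hide the genotypes, rule a diagonal across each field, and outline all intact, sharp cells it crosses. Compare area, circularity and solidity between genotypes, treating seedlings as replicates. If the software skipped the complex cells or gives a different effect, believe the independent sample.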